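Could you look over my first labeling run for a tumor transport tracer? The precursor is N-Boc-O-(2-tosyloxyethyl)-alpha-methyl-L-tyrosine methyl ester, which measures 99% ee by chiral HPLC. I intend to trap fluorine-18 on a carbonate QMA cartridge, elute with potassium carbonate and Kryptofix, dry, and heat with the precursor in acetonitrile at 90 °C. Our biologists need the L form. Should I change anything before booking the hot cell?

Go ahead with your usual conditions. Heated, basic fluoride racemizes an amino acid ester when base can remove a proton from the stereocenter beside the ester. N-Boc methyl esters with that proton can come out nearly racemic. Tosylate elution barely helps them, and conditioning the cartridge with bicarbonate makes that eluate more basic than a water rinse does. For those compounds, the best remedy appears to be an N-trityl tert-butyl ester precursor.

Your compound, however, is an alpha-methyl amino acid. Its stereocenter carries no hydrogen, so it cannot enolize there, and you have no stereochemical reason to change the protecting groups or eluent.

Trap the fluoride, elute with carbonate and Kryptofix, and dry azeotropically. Add the precursor in anhydrous acetonitrile, heat as planned, and follow incorporation by radio-TLC. Then deprotect, purify, and confirm identity by coinjection with the nonradioactive reference, along with your routine quality checks. Adjust time and temperature for yield and radiochemical purity. You can expect the product to keep the precursor's configuration.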